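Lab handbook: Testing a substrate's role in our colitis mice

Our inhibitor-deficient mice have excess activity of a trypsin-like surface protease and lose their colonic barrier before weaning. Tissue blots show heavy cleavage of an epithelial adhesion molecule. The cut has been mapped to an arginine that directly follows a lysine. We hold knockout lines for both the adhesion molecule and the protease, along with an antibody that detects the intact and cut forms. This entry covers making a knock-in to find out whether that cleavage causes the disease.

The usual design replaces both basic residues in case the protease moves over by one. That precaution may gain little and can yield a null-like mouse, whose own barrier failure hides any rescue. Steps 1 and 4 matter most.

1. Change only the P1 arginine, immediately before the cut, to glutamine. This removes the charge and keeps similar bulk. Retain the lysine unless substantial cleavage persists. Further changes may be needed if several sites are demonstrably used.

2. Screen in cells, and discard variants that are still cut or are mishandled. Treat a pass as provisional, because normal abundance, localization and dimerization are compatible with severe loss of function.

3. Measure cleavage in colon on the inhibitor-deficient background, since culture can conceal residual cutting. On one blot, calculate r as cleaved divided by intact protein. Suppression is (r_disease − r_knockin) / (r_disease − r_healthy), where the knock-in sample also lacks the inhibitor. A value near 1 means that the excess cutting is gone.

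4. Compare homozygotes that have normal inhibitor with wild-type, substrate-null and protease-null mice. Record survival, histology and permeability to fluorescent dextran. An allele that resembles the substrate null is unfit for testing rescue. One that resembles the protease null suggests that normal cleavage serves a purpose.

5. Score rescue at an age when the disease is evident but the knock-in alone still looks healthy. Later on, the two sources of damage become hard to separate.

6. If there is no rescue, delete the protease in the diseased knock-in. Recovery without a further fall in substrate cleavage points to another action of the protease. Check total substrate too, because it can disappear without being cut.

The support for this design comes from a single protein and does not separate the number of substitutions from the residues chosen. Even the glutamine allele may be partly defective, so never skip step 4.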